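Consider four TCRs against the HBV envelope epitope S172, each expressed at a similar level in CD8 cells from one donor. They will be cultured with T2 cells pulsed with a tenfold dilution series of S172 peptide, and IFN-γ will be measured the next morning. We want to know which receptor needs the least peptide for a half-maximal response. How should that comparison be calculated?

Start with where the epitope comes from. When a target must generate it from protein, the amount displayed is unknown, and a miss on one line need not carry over to another. That is why an S172 TCR that ignores HepG2.2.15 deserves a test on unrelated cells. Here the experimenter supplies the peptide at known concentrations, and the question concerns only sensitivity to that peptide. T2 cells alone are enough.

At a given concentration c, every receptor faces equally loaded targets. Its response rises from a baseline B toward a plateau T, which can be described as:

R(c) = B + (T − B) / [1 + (EC50/c)^h]

Here h sets the steepness. When c equals EC50, the denominator is two, so the response lies halfway between baseline and plateau. EC50 is therefore the quantity requested.

Keep cell numbers and pulsing conditions equal, include unpulsed wells, and cover both ends of each curve. Fit replicate titrations, compare log EC50 values with their confidence intervals, and rank the receptor with the lowest value as the most peptide-sensitive.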